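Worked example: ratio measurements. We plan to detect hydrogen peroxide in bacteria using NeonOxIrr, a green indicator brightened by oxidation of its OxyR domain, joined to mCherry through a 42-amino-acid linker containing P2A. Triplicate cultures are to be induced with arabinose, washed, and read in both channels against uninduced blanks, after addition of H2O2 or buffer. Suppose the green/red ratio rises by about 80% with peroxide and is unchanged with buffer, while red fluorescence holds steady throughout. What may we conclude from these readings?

The obvious reading is that peroxide entered the bacteria and oxidised the indicator. Red fluorescence is steady, so the 80% rise in the ratio comes from the green channel, which is now about 1.8 times as bright. A change in cell number or in the amount of construct would have moved red as well. The unchanged buffer samples show that handling and elapsed time do not produce the rise.

Could the attached mCherry undermine this? P2A separates proteins by making eukaryotic ribosomes skip a peptide bond, and it does not work efficiently in bacteria, so the two proteins will remain largely joined. A fused partner might hinder the indicator's folding or the movement of OxyR that brightens it.

To change our conclusion, however, that interference would have to create a peroxide-dependent rise without oxidation of the sensor. Hindered folding or movement would be expected to weaken or abolish the response, and we have a clear response in the expected direction. A 42-residue linker also gives the domains considerable room, and the same construct is present in both treatments. Any modest change in sensitivity would matter if we borrowed a calibration from the unfused indicator, but we are only asking whether peroxide is detected.

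The obvious reading therefore holds. The construct works as a ratiometric indicator in these bacteria and detects the added hydrogen peroxide, with mCherry providing a stable reference.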